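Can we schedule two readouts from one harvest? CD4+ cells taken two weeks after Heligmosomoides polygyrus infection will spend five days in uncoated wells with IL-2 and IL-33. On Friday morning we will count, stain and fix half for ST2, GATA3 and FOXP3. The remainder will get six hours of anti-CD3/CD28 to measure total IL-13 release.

Restimulating previously primed cells is worth a pause, because it can alter the population being counted. When anti-CD3/CD28 is included while these Th2 cells develop, ST2+ cells fall in both frequency and number despite IL-33. The mechanism is unknown, but the counted cells must at least encounter the antibodies.

Yours never do. They develop in IL-2 and IL-33, which is all they need, and are fixed before stimulation begins in the other half. That half simply reports how much IL-13 the finished culture releases on activation.

One harvest will do. Mix each culture well, split it on Friday morning, and collect the supernatants that afternoon, keeping the two readouts paired by mouse.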